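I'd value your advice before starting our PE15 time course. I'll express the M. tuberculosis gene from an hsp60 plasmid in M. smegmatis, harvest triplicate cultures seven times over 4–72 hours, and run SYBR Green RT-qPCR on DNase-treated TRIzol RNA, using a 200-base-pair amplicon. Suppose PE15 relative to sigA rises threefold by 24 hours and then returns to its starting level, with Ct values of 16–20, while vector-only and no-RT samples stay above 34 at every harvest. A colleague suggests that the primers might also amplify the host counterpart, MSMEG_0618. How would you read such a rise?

Let's imagine that our reading turns out wrong despite clean controls, and work backwards to where that could happen.

We can start with MSMEG_0618. The vector-only cells carry that gene and pass through the same growth phases, yet stay above Ct 34 at every harvest. Our signal comes at least 14 cycles earlier, a gap of roughly 16,000-fold at ideal efficiency. The one thing this control cannot see is induction of the host gene by PE15 itself. But to supply the rise, that induction would have to be on the order of ten-thousand-fold or more, through primers designed for a different sequence. That is very unlikely. The equally late no-RT samples also dispose of plasmid DNA as a meaningful contributor.

Next we look at the denominator, which neither negative control tests. A threefold change is only about 1.6 cycles, and sigA can decline as cultures leave exponential growth, so a shift of that size is possible. However, a simple decline should leave the ratio high at 72 hours. To create our whole peak against constant PE15, sigA would have to dip and then recover in an ageing culture, which is less likely. It could still affect the peak's height, and we can check that from the sigA Ct values we will already have, provided RNA input is equal.

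So we read this as a real, transient threefold rise in plasmid-derived PE15 transcript relative to sigA, with no meaningful contribution from MSMEG_0618. There is no need to redesign the primers, and the time course can go ahead. Because hsp60 drives the gene, the profile describes this construct in M. smegmatis, reflecting promoter activity, plasmid copy number and transcript turnover. It does not tell us how the native PE15 promoter behaves in M. tuberculosis.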